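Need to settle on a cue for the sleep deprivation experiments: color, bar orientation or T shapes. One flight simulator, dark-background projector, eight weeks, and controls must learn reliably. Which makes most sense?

I'd use bar orientation, with bars tilted 45 degrees left and right. It's an established learning cue, and the two patterns match in area, brightness and height. Color needs careful intensity balancing, while upright and inverted Ts depend largely on perceived elevation, making alignment more of a concern.

Put four bars at 90 degree intervals, alternating in tilt, each about 40 by 10 degrees. Center them about 20 degrees above eye level, since on black, patterns at or below it can give little memory despite good heat avoidance. That height is less certain for orientation than for color. Use two minute blocks: two pretest, two training, one test, two training and two test. Punish each tilt in half the flies, glue heads in their natural position and check that they sit level in the rig.

Spend the first week on 20 to 25 rested controls, looking for a learning index around 0.25 or better. If scores are weak, try the bars 10 degrees lower or higher. Next, invert the display to the classic dark on bright if you can, with the bars slightly below eye level. Otherwise, pilot Ts (about 10 degrees up on black) and whole field blue versus green in week two, then commit to the best.

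That leaves five weeks for collection and one spare. Plan on at least 40 to 50 flies per group, more for a partial deficit, interleaved at the same time of day. Verify sleep loss in flies with hooks attached, and record flight stops and heat avoidance so that fatigue doesn't pass for poor memory.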